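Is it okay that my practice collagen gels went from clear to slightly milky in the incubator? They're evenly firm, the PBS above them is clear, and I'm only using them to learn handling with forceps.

Yes, that's normal. As collagen warms at neutral pH, it assembles into fibrils that scatter light, so a slight, even milkiness is a good sign that it has set. With firm gels and clear PBS above them, you can go ahead and practise.

Keep them wet, and loosen the edges with a fine spatula or pipette tip before lifting. Blunt, flat forceps with a spatula underneath work best, since collagen tears easily when pinched or left hanging under its own weight.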